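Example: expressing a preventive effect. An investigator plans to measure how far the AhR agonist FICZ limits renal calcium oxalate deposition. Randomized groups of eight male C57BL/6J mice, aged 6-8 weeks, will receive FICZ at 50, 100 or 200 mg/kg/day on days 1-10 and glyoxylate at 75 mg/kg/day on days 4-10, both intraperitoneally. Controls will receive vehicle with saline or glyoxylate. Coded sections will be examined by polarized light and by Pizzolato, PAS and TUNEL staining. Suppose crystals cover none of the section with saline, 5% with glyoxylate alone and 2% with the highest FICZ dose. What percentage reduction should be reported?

Polarized light detects birefringent material, so consider what else could contribute. FICZ is poorly soluble and these doses are high, but precipitate should mostly stay in the peritoneum. Any reaching the section would add signal and understate protection. Pizzolato staining provides a chemically different check on calcium oxalate, and the blank saline sections show that tissue background is negligible.

If FICZ did nothing, you would expect about 5% coverage in treated mice too. Could it instead have stopped the challenge from working? The glyoxylate-only group shows that induction succeeded, and reducing crystal formation under the same challenge is what prevention means. An artefact would require FICZ to trap a substantial share of the glyoxylate before absorption, which is unlikely for a poorly soluble, fairly unreactive compound and a small, rapidly absorbed acid.

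Report a 60% relative reduction in crystal-covered area at 200 mg/kg/day versus glyoxylate plus vehicle, calculated as (5 − 2)/5, with a confidence interval from the individual mice. The absolute reduction is 3 percentage points, and the zero saline value needs no correction. Describe it as prevention of deposition, since this schedule doesn't test removal of existing crystals.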